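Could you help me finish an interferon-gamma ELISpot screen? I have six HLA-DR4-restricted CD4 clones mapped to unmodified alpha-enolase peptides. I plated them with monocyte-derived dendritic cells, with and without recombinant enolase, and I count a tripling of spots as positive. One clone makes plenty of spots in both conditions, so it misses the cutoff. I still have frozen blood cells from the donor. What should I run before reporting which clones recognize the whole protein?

Keep that clone for now. Dendritic cells make enolase and may already present its epitope, leaving little room for a tripling.

Repeat the plate with anti-HLA-DR or isotype in both the protein-fed and unfed wells, and include the clone alone. Subtract blocked from isotype counts in the unfed wells. A drop beyond replicate scatter, with a quiet clone alone, suggests recognition of something already displayed. Also thaw those blood cells and use PBMCs or monocytes as presenters, since a lower background may reveal dependence on added enolase. Before crediting cellular enolase, knock it down and try other donors sharing only the restricting allele.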